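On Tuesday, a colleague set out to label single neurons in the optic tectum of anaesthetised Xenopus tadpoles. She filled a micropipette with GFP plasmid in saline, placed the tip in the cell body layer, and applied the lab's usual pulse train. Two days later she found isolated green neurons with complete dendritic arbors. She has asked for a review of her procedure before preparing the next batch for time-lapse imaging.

Her procedure can stay as it is. The pipette solution becomes a concern during blind plasmid electroporation in mouse brain, where saline can allow normal cell detection yet give no expression, and potassium gluconate internal solution is the default. She is working in tadpoles, where saline is an established vehicle, and her own cells are visibly expressing. Changing it would solve no problem. She should prepare the next batch with the same solution and pulses, screen for isolated, healthy neurons as usual, and begin imaging.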